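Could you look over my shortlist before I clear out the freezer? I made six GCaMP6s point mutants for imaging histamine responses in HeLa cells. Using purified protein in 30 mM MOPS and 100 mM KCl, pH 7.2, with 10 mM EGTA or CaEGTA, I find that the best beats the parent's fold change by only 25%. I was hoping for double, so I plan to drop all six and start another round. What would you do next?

Keep all six and repeat the assay with magnesium. Cytosol contains about 0.5–1 mM free Mg²⁺, and your buffer has none. Magnesium can lift calcium-free fluorescence severalfold without affecting the saturated signal. Because a point mutation can strengthen or weaken that effect, your 25% could become a large lead or vanish.

Read equal protein concentrations with zero and saturating calcium, each with and without 1 mM free Mg²⁺, calculated with chelation included. Rank on R = Fsaturated/Fcalcium-free in magnesium, and check the order at 0.5 and 2 mM. Dividing the baseline with magnesium by the baseline without will show which mutants are most affected.

For the leaders, fit Kd and the Hill coefficient n in magnesium. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Use this for relative comparisons, and check saturated brightness too.

Few sensors have been characterized this way, so finish by imaging the leaders beside the parent in HeLa cells with ionomycin and histamine.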